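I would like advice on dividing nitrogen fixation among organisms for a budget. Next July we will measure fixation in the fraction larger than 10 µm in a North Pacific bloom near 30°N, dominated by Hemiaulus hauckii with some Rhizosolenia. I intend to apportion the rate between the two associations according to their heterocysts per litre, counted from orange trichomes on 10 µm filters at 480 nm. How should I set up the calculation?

Secure the Hemiaulus count first, because both shares depend on it. Its symbiont can fluoresce red and be invisible on filters although nearly all hosts carry it. You could then credit everything to Rhizosolenia, whose orange Richelia is counted correctly but cannot validate a zero in another host.

At sea, split a live net sample and score about 30–50 Hemiaulus cells from several chains each on filters, intact on glass and gently crushed. Tease the crushed contents apart, looking for trichomes with heterocysts of any colour under transmitted light and fluorescence optics that pass red.

If crushing reveals more, count hosts separately in settled bottle samples. Check that prevalence and heterocysts per host are similar across depths, then try hosts per litre × prevalence × mean heterocysts per positive host. This estimate assumes that your net catch represents the bottles.

Each share is that association's heterocysts divided by the total, assuming equal activity per heterocyst and no other contributors. Use filter counts for Rhizosolenia, and use them for Hemiaulus only if crushing reveals nothing extra.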